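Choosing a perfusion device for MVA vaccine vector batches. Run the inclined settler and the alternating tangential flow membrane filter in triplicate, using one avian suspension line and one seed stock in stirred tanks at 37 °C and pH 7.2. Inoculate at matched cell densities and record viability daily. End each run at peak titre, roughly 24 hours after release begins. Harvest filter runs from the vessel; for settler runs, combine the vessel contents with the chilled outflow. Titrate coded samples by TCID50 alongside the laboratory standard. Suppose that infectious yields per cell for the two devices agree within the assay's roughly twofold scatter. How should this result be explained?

I first ask why the devices might have differed. A settler lets free virus escape into a chilled harvest, whereas a membrane tends to retain large particles in the warm vessel. The case for continuous harvest comes from fragile, budding products such as retroviral vectors, and it relies on the product being extracellular and decaying quickly relative to the production period. Does MVA have those properties?

Largely, it doesn't. Poxvirus mature virions are robust, and much of the infectivity stays associated with cells, which both devices retain at 37 °C. The settler can therefore rescue only part of the crop.

Could heat or proteases from lysed cells still depress the filter yield? With about 24 hours between first release and harvest, the average released particle waits roughly 12 hours or less. Assuming steady release, losing half would require a half-life of about ten hours, even if all the virus were free. For a poxvirus at pH 7.2, I'd roughly expect a day or longer, giving losses of no more than about 30% of the free fraction and less of the total. That would disappear within twofold scatter.

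I also wonder whether unequal recovery could conceal a difference. However, virus retained by the membrane is collected with the vessel contents, and virus leaving the settler is added back from the outflow. Both harvests account for essentially the whole product, and fouling would have to trap about half of it to matter, which seems unlikely.

I would take the agreement at face value. The cells make similar amounts of virus with either device, and MVA is too stable and cell-associated for early chilling to add much over one day. Differences smaller than about twofold remain unresolved, but I would choose between the devices on cell retention, scalability, cost and ease of harvest.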